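Thioflavin T normally lights up on meeting amyloid fibrils. Grow amyloid-beta fibrils with a non-ionic amphipol, however, and the dye stays dim, though electron microscopy shows plenty. This polymer may be coating the dye's docking sites.

HIV-1 capsids inside nuclei likewise seem to vanish when stained, because the host protein CPSF6 keeps antibodies off them. Clearing that layer, with an additional methanol treatment in T cells, restores staining. Each assay makes a failure of detection resemble a shortage.

**Exercise**

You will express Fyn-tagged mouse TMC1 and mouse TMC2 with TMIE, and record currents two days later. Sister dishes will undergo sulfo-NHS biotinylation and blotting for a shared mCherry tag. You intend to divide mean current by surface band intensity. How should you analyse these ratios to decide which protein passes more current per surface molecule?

**Solution**

The denominator assumes that two proteins accept a label equally. If one keeps its reactive sites out of reach, it will be undercounted. Lysines here match the dye and antibody sites, and membrane contact and a salt bridge probably do the concealing. Mouse TMC1's denominator will be too small, making each molecule seem too active.

Do not analyse those ratios. Biotinylation largely misses surface mouse TMC1 while labeling mouse TMC2 well, and there is no known coat to strip away. Instead, coexpress EGFP-CAAX and measure its thresholded Manders overlap with mCherry in confocal sections, across independent transfections. Confirm with plasma membrane blots normalized to Na/K-ATPase, including an ER-retained control and an ER marker. Since overlap does not count molecules, report delivery beside current, and interpret only large differences.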